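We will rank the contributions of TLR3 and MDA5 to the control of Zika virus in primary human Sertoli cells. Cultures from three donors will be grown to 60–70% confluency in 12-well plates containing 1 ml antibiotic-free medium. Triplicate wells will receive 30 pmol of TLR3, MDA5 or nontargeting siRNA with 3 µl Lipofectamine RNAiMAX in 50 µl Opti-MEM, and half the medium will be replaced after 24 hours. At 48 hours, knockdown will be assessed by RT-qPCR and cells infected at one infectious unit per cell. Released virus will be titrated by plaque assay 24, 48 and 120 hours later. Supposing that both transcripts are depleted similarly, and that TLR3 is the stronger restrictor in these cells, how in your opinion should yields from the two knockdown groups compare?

Let's start with what a plaque counts: an infectious particle that was released and survived until sampling. Yield therefore reflects the number of producing cells and the output of each. Removing a sensor that restricts the virus should weaken the interferon response and raise one or both.

Could the transfection itself supply or hide that signal? We have roughly 30 nM siRNA, and both duplex RNA and lipid can stimulate innate responses or cost us cells. To reverse the ranking, though, those effects would need to differ between siRNAs by more than the sensors' contributions do. Short duplexes at this dose are generally weak TLR3 agonists, and the nontargeting wells share the same treatment. Cell counts and an interferon-stimulated transcript measured before infection would reveal a large imbalance.

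Next, similar transcript depletion needn't mean similar loss of protein throughout. MDA5 is strongly interferon-inducible, and our last sample comes seven days after transfection, when silencing may be fading. By then, spread through the culture and cell damage may also compress the differences. These effects could blur the late comparison, but give us little reason to expect an early reversal. At one infectious unit per cell, at least a third or so of cells initially escape infection, so there is room for paracrine protection to matter.

What if neither sensor mattered, perhaps because RIG-I did all the work? Both knockdowns would track the nontargeting control. Residual inoculum would add a shared background, which washing largely removes, and would not create a TLR3-specific rise.

On our supposition, then, TLR3 knockdown should yield more virus than MDA5 knockdown, with MDA5 knockdown somewhat above or close to the control. We would expect the clearest separation at about 48 hours, a smaller one at 24, and possibly convergence by 120, so we should base the ranking mainly on the first two times.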